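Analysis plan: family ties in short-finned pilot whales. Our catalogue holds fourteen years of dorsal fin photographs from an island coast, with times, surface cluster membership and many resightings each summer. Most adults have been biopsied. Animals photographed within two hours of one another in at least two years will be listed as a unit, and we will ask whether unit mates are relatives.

Before fixing that list, we will examine each unit year by year, because links never expire and can join groups that long lived apart. Annual networks will use the half-weight index: twice a pair's days clustered together, divided by their summed days identified. Modularity above roughly 0.3 will flag subsets, whose days together and apart we will tabulate. Subsets rising from separation to near-constant company will remain distinct units, with their merger dated. Fluctuating subsets will remain one unit with labelled modules. Lacking a validated cutoff, we will test kinship both pooled and split.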